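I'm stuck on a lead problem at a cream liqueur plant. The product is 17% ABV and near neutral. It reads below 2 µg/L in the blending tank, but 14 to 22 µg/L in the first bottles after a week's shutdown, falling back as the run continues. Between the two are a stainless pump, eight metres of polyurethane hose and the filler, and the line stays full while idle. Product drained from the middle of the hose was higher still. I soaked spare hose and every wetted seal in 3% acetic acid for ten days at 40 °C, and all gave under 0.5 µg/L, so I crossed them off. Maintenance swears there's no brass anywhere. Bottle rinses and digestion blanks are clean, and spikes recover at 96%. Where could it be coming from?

My best bet is still the hose. Some polyurethanes and other elastomers release almost no lead into acetic acid but far more into aqueous ethanol, possibly because it is bound in organic catalysts or additives. Your soak therefore didn't clear the hose or seals for a creamy, alcoholic product, and the peak in the middle of the hose points straight there.

Next likeliest is that the installed hose differs from the spare, either in formulation or because it holds lead in deposits from past water or cleaning chemicals. A hidden leaded fitting or soldered repair comes last, as that should peak near one end.

To separate these, fill lengths of installed and spare hose with tank liqueur, another pair with 50% ethanol, and a third with 3% acetic acid. Close with clean plastic plugs and hold for a week at plant temperature, alongside each liquid in polypropylene tubes with and without the seals. Evaporate the ethanol, then digest as usual. Lead from both hoses with liqueur or ethanol but not acid implicates the material, while lead from only the installed hose suggests a different batch or deposits. Let the liqueur decide, since 50% ethanol only approximates it. For a quicker clue, digest shavings of each inner wall. If hoses and seals are clean, check the fittings, pump and filler by handheld XRF.

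Either hose problem is best fixed by replacement with PTFE-lined hose certified for fatty and alcoholic foods. Test new hose and seals in both simulants, judging each element by its higher result. Meanwhile, drain and rinse before shutdowns, discard the first product through, and hold the affected bottles for assessment.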